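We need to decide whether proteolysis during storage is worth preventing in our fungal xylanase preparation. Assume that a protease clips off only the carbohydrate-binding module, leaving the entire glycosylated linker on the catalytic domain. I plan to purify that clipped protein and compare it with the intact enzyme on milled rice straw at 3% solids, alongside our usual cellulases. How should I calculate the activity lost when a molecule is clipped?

Your two proteins are the right ones to compare. A further control, the bare catalytic domain, matters when someone wants to assign a benefit to the binding module. A retained linker can impose its own penalty on straw, which then gets credited to the module. Labs do not all find the same thing, so that question calls for a check with both truncations.

In your case, the linker-bearing protein is exactly what the protease produces. Any harm the linker does is part of the loss you want to measure.

Keep the cellulase loading fixed and titrate each purified form by moles, in replicate, at a temperature where both are stable. Interpolate the dose D that gives the same glucose release at a fixed time. The fraction of potency lost is 1 − D(intact)/D(clipped). Calculate it at several glucose targets, with uncertainty. Report it as the loss caused by clipping, and use it to judge whether protection during storage is worth the cost.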